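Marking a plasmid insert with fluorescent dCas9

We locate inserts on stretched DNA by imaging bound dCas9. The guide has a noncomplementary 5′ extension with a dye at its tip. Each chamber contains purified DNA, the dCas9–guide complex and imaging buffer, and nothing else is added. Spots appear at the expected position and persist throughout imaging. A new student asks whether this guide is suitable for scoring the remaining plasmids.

1. Check whether anything transcribes toward the complex. An unpaired 5′ extension weakens dCas9 against polymerase arriving from the PAM-distal side, probably by helping the guide peel off the DNA. Resisting that eviction calls for an extension that bridges the bubble by pairing with the displaced strand. These chambers contain no polymerase, so the concern does not apply.
2. Keep the labeled guide, because it already binds for as long as imaging requires.
3. Bind, wash and score spot positions as usual, including a plasmid without the insert to measure background.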